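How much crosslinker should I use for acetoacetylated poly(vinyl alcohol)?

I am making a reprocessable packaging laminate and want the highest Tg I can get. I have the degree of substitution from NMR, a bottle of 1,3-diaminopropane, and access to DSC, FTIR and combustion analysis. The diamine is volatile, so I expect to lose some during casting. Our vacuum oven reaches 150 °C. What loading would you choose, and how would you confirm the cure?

Most people would add several times the required diamine and pump off the rest, trusting transamination to turn dangling amines into bridges. With long diamines that works, and Tg climbs to a plateau. Yours has another option. Once it is attached at one end, its other end can add to the nitrogen-bearing carbon of the same enamine. That makes a cyclic aminal, which occupies a site, connects no chains and appears to persist through hot stripping. Expect Tg to pass through a maximum near stoichiometry and drop beyond it.

Start by counting the ring. A spacer of n atoms gives n + 3 members, so yours makes a favorable six. Ethylenediamine would make five and is suspect too.

The decision that matters most is to either switch to a longer spacer or hold the feed near 1.0–1.2 amine groups per acetoacetate, which is 0.5–0.6 mol of diamine per mole of acetoacetate. Cast closely spaced samples from 1 to 2.5 amines per site to find your optimum, with a long diamine series as the control.

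Take FTIR spectra on both sides of the vacuum step. Curing replaces the bands at 1739 and 1714 cm⁻¹ with enamine bands near 1649 and 1597 cm⁻¹. If 1739 comes back at high loading along with a band near 1238, suspect aminal. Unreacted acetoacetate would also show the ketone at 1714. Residual acetate in your polymer absorbs near both aminal markers, so compare against the starting resin.

In DSC, note the transition width as well as its midpoint, because it can be unusually broad. Confirm crosslinking through solvent uptake or rubbery modulus. Combustion analysis can return about one nitrogen per site even when Tg has fallen.

The ring explanation rests on indirect evidence from a different polymer, so let your own series set the final loading.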